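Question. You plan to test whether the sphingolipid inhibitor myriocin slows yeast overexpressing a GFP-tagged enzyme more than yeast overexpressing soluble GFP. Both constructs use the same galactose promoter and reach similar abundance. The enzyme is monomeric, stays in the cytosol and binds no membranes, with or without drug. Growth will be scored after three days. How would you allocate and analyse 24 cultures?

Model answer. The allocation depends on whether a third construct is needed. A control misleads when it omits a general burden that the treatment imposes. Thus a drug can be wrongly credited with doubling plant chromosomes when shaking in solvent-containing medium alone sometimes does so.

With myriocin, the relevant burden is membrane cargo: even inert GFP forms puncta if anchored to the plasma membrane, so α-synuclein needs an anchored comparator. This enzyme, however, never goes to a membrane. Soluble GFP already matches its location and amount.

Use six independent transformants of each construct, splitting each between solvent and a dose that GFP cells tolerate. Divide treated by untreated growth for each transformant, and compare the two sets of six ratios, reporting a confidence interval.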